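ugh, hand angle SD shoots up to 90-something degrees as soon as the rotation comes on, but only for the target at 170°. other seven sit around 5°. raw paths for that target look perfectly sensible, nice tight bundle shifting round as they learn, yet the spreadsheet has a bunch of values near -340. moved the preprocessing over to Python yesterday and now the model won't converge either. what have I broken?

You've almost certainly lost the angle wrapping. `arctan2` returns values between -180° and 180°, so a reach at 190° becomes -170°, and subtracting the 170° target gives -340° instead of +20°. Learning pushes only that target's reaches across the boundary.

- Wrap after subtracting, with both angles in degrees: `hand_angle = (reach - target + 180) % 360 - 180`.
- Do the same for cursor error, then redo baseline subtraction and outlier rejection from the raw data, since good trials may have been discarded.

The SD should drop to about 5°, and the model will probably converge. If it doesn't, compare one participant's output with the old pipeline, looking for NaNs, flipped signs or radians mixed with degrees.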